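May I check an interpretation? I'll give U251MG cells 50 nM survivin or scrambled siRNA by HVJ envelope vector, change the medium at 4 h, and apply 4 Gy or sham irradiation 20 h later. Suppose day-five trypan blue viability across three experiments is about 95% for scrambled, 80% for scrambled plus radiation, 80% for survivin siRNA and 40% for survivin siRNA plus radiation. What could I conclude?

Start with what the two treatments would do if they acted independently. Each alone leaves 80/95, or about 84%, of control viability, so together they should give about 67% viable cells. Your 40% is well below that. Put another way, radiation lowers viability by about 16% in relative terms with scrambled siRNA and by 50% with survivin siRNA. Both arms receive the vector, so delivery alone does not explain the difference.

One concern is whether a single dose depletes survivin early enough and for long enough. Survivin is short-lived, and 24 hours is normally enough for substantial knockdown. Expression may recover by day five, but by then the cells will have gone through damage repair and their first mitoses after irradiation, when survivin matters most. Late or fading knockdown would also tend to shrink the interaction, so it would not account for the one you describe.

The other consideration is the endpoint. Trypan blue reports membrane integrity among the cells collected, so include the floating ones. It also scores arrested or reproductively dead cells as viable, and 4 Gy will probably sterilize considerably more cells than your radiation-only figure suggests. Some of the extra death could therefore be earlier death of cells already unable to form colonies. That limits claims about long-term survival without undermining the day-five comparison.

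You could conclude that survivin siRNA increases radiation-associated death of U251MG cells at day five, by more than independent effects would predict, consistent with survivin protecting these cells after irradiation. A blot at the time of irradiation and a second siRNA or rescue would secure the attribution to survivin. To claim radiosensitization in the classical sense, add a clonogenic dose-response curve normalized to each siRNA's unirradiated plating efficiency.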